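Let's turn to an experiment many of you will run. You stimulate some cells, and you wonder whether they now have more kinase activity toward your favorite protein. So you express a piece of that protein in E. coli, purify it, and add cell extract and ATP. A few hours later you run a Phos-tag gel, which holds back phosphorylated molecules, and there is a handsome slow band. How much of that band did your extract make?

Possibly all of it, and possibly none. The gel can't tell you when a phosphate went on, and your protein spent hours inside a bacterium with kinases of its own. It needs no kinase domain to be their target. We have too little evidence to say how common that is, so look at every batch.

Take the protein by itself and give half of it phosphatase. Is there a slow band that weakens with treatment and is missing from an ordinary gel? Then you started with phosphorylated material.

Here's what you do. Treat the stock with alkaline phosphatase until the band falls no further, unless your kinase depends on a priming phosphate. Purify the substrate again, or the phosphatase will be erasing while your kinase writes. Then recheck it, because stripping can be incomplete.

And here is the part to underline. Stop one complete reaction at time zero, and run a no-extract control too. In each lane, divide slow by slow plus fast. Subtract the starting fraction from the final fraction. Your extract gets credit for that difference only.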